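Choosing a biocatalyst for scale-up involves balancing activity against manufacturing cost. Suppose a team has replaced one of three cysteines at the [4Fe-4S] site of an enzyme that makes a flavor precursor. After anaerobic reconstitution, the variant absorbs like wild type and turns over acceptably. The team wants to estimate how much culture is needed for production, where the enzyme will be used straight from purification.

An estimate from these data could overstate the yield of cluster-loaded enzyme, perhaps twofold. Reconstitution can fill a damaged site that emerges from purification half empty.

Calculate relative occupancy as variant A410/A280 divided by wild-type A410/A280, both before and after reconstitution, with matched air exposure. Base production on the untreated preparation and its measured activity. Confirm the ligands through progressive losses in folded double and triple variants, using the triple to estimate background. The size of this effect rests on sparse evidence, so measure it under production conditions.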